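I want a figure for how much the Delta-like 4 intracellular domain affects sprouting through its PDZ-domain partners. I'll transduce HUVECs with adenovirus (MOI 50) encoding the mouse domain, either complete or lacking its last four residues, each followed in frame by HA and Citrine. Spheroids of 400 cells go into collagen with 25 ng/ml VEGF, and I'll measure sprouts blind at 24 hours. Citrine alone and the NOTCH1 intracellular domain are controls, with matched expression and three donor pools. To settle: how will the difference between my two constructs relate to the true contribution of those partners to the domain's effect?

Your final number depends on one construct recruiting PDZ partners and the other failing to, so it helps to follow the protein from translation onwards. The adenovirus delivers a single reading frame, and the ribosome runs through the Dll4 tail into HA and Citrine. In native Dll4, the last four residues, ATEV, form a C-terminal PDZ-binding motif. The partner's pocket grips both the terminal valine side chain and its free carboxylate. In your complete construct, that carboxylate has become a peptide bond, with roughly 250 further residues attached.

Both proteins will therefore accumulate, fluoresce and match in expression, but neither will present the native ligand. Partners such as DLG1 or MAGI proteins will be left largely unbound in both cases. Some PDZ domains recognise internal sequences, but that usually needs a particular structural context, and there is no reason to expect this buried terminal motif to retain anything near normal affinity.

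Could proteolysis rescue it by releasing the tag? Cleavage would have to occur exactly after the valine in a substantial share of molecules. Cuts within HA or Citrine would leave the motif blocked, so meaningful rescue is unlikely. In the spheroids, both constructs can still alter sprouting through the rest of the domain. Your Citrine and NOTCH1 controls could thus behave perfectly without exposing the problem.

I expect the difference between your constructs to be near zero whatever the true PDZ contribution is, so it would underestimate any real contribution and could not show that those partners are dispensable. Move HA and Citrine to the N terminus, ending one construct with native ATEV and a stop codon and the other four residues earlier. An untagged domain with IRES-driven Citrine also works, whereas a downstream 2A peptide would leave blocking residues. Confirm by co-immunoprecipitation that only the complete version binds a partner such as DLG1, then compare sprouting.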